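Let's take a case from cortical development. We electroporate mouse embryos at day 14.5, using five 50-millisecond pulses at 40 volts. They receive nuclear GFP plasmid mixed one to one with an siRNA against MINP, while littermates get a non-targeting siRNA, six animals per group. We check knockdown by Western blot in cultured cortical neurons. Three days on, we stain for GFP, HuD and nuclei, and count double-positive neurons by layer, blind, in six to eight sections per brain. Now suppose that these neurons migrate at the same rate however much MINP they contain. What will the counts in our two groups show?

A neuron's position at day 17.5 depends on when it was born and how fast it moved. Littermates electroporated at day 14.5 provide matched cohorts, and by assumption MINP has no effect on speed.

The siRNA could nevertheless silence partly matching transcripts, which neither the non-targeting control nor the Western blot would reveal. To shift the counts, this particular sequence would have to suppress a relevant gene enough to displace an appreciable share of neurons within three days. That is possible, and would call for a second siRNA or rescue if a difference appeared, but most such repression is modest and nothing here predicts it.

Electroporation also targets progenitors, so an effect of MINP on cell-cycle exit or survival could alter the counts independently of speed. That would require a separate function for which no evidence is given. Scoring HuD-positive cells also prevents undifferentiated progenitors from being counted as stalled neurons.

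The two groups should therefore show essentially the same proportions of GFP and HuD double-positive neurons in each layer, with many in the cortical plate and others still crossing the intermediate zone. Absolute totals will vary with electroporation efficiency, but even a strong knockdown should produce no systematic shift.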